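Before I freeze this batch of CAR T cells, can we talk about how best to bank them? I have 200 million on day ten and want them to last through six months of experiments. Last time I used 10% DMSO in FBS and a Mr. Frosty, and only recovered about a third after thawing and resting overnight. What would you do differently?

I'd keep the Mr. Frosty and concentrate on cell condition, time in DMSO and the thaw. Your 10% DMSO in FBS is a sound medium. CryoStor CS10 is a good alternative if you want serum-free consistency, but won't rescue poor handling. Some overnight loss is normal, and 50 to 70% recovery is a reasonable target.

Freeze while the cells are still growing, over 90% viable, bead-free and fed the day before. Record the CAR-positive percentage. I'd make about 18 vials of 10 million in 1 mL, plus four test vials of 5 million in 0.5 mL, adjusting so that one vial covers an experiment at 50% recovery. Bank matched untransduced cells too.

Label everything first, resuspend gently in cold freezing medium, and get the vials into the freezer within about ten minutes. You'll need two standard Mr. Frosties, filled with fresh isopropanol, or a controlled-rate freezer if you have one. Move the vials from −80°C to vapour-phase nitrogen the next day on dry ice, because months at −80°C will cost you viability and function.

Thaw at 37°C until a sliver of ice remains, add 10 mL of warm medium, dropwise at first, and spin at 300 g for eight minutes. Rest at 1 to 2 million/mL with about 50 U/mL IL-2, or 5 ng/mL each of IL-7 and IL-15 if they grew in those. Expanded T cells depend on cytokines, so resting without them could explain much of your previous loss. DNase helps if they clump.

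Thaw a test vial after a week and count both immediately and the next morning. A low immediate count points to freezing, storage or thawing. A mainly overnight drop suggests rest conditions or delayed apoptosis, so try a four-hour rest before assays, or allow two to three days to recover. Check CAR expression and killing, then keep that rest period for all six months.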